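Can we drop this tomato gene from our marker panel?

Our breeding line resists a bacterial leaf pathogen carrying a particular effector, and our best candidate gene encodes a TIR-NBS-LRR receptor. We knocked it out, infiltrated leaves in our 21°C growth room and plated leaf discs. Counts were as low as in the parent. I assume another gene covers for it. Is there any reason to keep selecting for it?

The usual move is to call the gene redundant after one comparison, but that assumes the backup works at every temperature your crop will meet. Backups can fail with less warming than the receptor does. In Columbia Arabidopsis, losing RPS4 can be invisible at 22°C yet cause full susceptibility at 24°C, partly because SNC1 compensates only in the cooler conditions.

Keep the marker until you have retested:

1. Grow and infect parent and knockout at 21°C and at warmer settings about 2°C apart. Measure temperature beside the leaves, and keep light and humidity fixed.
2. Give both lines effector-carrying and empty-vector bacteria separately. Subtract the mean log10 effector count from the mean log10 empty-vector count to get protection.
3. Subtract knockout protection from parental protection wherever the parent still resists, and repeat any difference independently.

Findings vary among labs even in Arabidopsis, so you must establish whether tomato has such a window. Some backups also survive warming. So far, you know only that this line does not detectably need the gene at 21°C.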